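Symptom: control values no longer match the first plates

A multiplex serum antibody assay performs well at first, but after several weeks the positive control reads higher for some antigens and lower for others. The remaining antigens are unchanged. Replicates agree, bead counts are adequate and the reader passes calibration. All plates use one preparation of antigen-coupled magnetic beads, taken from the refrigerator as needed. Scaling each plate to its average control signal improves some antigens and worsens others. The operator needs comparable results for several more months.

The likely cause is ageing of the protein on the beads. Advice to refrigerate suits uncoupled beads, but less stable antigens, especially biotinylated ones on avidin, can drift at 4°C. Each moves in its own way, which explains why scaling whole plates fails. Old serum dilutions can also mislead, so first confirm the change with newly thawed control.

The remedy is to prepare a new batch and freeze it immediately in single-use aliquots. Freezing will not restore the old beads.

1. Couple, load and block the beads, then take up each region in PBS at pH 7.4 supplemented with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Glycerol is unnecessary.
2. Count and portion each region, making spares. Multiply wells per run by 500 beads and add pipetting excess. With 25% extra, 96 wells require 60,000. The target at readout is at least 30 per region per well.
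3. Transfer the tubes to dark storage at −80°C without delay, reserving one of each region at 4°C.
4. At 24 hours, test thawed against reserved beads with a triplicate titration of serum positive for every antigen. Accept coinciding curves with a coefficient of variation (100 × SD / mean) between conditions generally below 10%, close to replicate variation. Make small, fresh couplings of any antigen that fails.
5. Thaw one tube of each region on the day of use, resuspend and combine. Never return beads to the freezer, as tolerance of further cycles is unknown.
6. Include freshly thawed control on all plates and plot each antigen's linear-range signal by date. Investigate upward and downward trends. Run old and new batches side by side at changeover, and consider retesting samples from affected plates.

Allow up to six months frozen or one month refrigerated, unless an antigen is known to last longer. These are rules of thumb from a single laboratory. Direct evidence covers only brief freezing of viral antigens, so rely on steps 4 and 6 to confirm your own proteins and bead type.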